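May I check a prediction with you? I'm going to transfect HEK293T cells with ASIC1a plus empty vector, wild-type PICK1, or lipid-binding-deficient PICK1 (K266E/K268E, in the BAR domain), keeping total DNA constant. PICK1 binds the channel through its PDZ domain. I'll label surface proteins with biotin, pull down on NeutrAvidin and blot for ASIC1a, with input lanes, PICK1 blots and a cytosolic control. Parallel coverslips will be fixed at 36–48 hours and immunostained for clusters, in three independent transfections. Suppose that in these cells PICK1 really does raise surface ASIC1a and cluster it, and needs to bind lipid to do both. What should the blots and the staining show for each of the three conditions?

You should see more surface ASIC1a and clear clusters with wild-type PICK1, while the lipid-binding mutant should look much like empty vector.

Taking them in turn, empty vector gives you a baseline ASIC1a band in the NeutrAvidin pull-down and fairly diffuse staining. Wild-type PICK1 should strengthen that band relative to input and gather the channel into puncta, which would also contain PICK1 if you co-stain. With K266E/K268E, I'd expect a surface band near baseline and diffuse ASIC1a. The mutant's PDZ domain is intact, so it should still bind the channel, but on your premise that binding achieves neither effect without the BAR domain engaging membrane.

Could the mutant push surface levels below baseline? It would have to interfere with something already supporting the channel, such as endogenous PICK1, and I wouldn't expect much contribution from that against overexpressed ASIC1a in HEK293T cells. So near baseline is still my prediction.

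As for the other lanes, input ASIC1a should be similar across all three if PICK1 is simply redistributing it. The PICK1 blot should show comparable wild-type and mutant bands, with little or nothing in the vector lane, which tells you the mutant isn't failing through poor expression. The cytosolic control should appear in the inputs and be absent from the pull-downs.

Across your three transfections, then, both surface-to-input ratio and the fraction of cells with clusters should rise only with wild type.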